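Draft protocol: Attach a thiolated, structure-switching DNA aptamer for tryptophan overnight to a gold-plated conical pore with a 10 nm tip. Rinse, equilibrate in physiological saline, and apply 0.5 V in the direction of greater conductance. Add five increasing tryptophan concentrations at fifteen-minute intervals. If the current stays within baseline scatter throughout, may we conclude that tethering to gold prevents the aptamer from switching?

Comments: This would infer that nothing moved from a readout that the movement can affect in two ways. An unchanged total is equally consistent with two changes of similar size and opposite sign.

If the layer contracts, its concentrated charge boosts current in your chosen direction, while its probably reduced ion permeability cuts it. Expansion reverses both, leaving them opposed. Coated pipettes can give an almost flat high-current branch while switching normally. Whether a plated pore balances so closely is unknown, but you risk abandoning an attachment chemistry that works.

Look for switching on the low-current branch, where the charge and permeability effects should reinforce each other. Revise as follows.

1. Sweep from −0.5 to +0.5 V after coating and identify the branch with less current, normally positive with the inner electrode referenced to the bath.
2. Repeat the sweep at every concentration, including on a scrambled-sequence pore, which should not respond.
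3. Compare fractional changes at both polarities. Expansion should raise the low current, and contraction should lower it.
4. Check the direction on a gold-coated quartz crystal microbalance, where a frequency rise suggests contraction.
5. If the low branch shows a sequence-specific trend, calibrate there, however flat the high branch remains.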